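An unchanged result can hide a change in the machinery producing it. A plant virus, for instance, stunts aphids by discouraging them from feeding. In a host with disabled gene silencing, it stunts them through apparent toxicity, possibly because a viral protein is freed for other activity. Weighing the insects misses the switch.

Chemists meet a similar difficulty with drugs that summon two enzymes to destroy a target. A control compound able to summon only one can match the original, probably by reaching higher concentrations in the cell. In both settings, the supposed control alters more than intended, and another route makes up the difference.

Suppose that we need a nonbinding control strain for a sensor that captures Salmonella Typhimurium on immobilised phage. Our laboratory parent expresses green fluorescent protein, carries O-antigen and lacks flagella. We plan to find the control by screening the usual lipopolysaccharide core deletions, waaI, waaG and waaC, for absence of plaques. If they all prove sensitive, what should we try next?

This screen also reports an outcome without its origin, leaving room for compensation. Shortening the core disables one possible attachment site, much as the chemist disables one arm of the drug. Like the plant mutation, it may also unlock something new: O-antigen is lost with the main chain, and the phage may reach an underlying protein such as OmpC. We could abandon the core just when it offers the control we need. Whether this phage makes that switch must be tested.

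The next strain should be ΔwaaB, which lacks a side-branch galactose while leaving the proteins covered by O-antigen. Make sure that its ladder on a silver-stained gel resembles the parent's, since a thin coat could reopen the protein route. Then measure binding directly, on the sensitive truncations too. Mix 0.01 phage per cell for 20 minutes, pellet the cells, and compare the supernatant titre with a cell-free control. If ΔwaaB removes no phage and complementation restores adsorption, take it forward to the sensor.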